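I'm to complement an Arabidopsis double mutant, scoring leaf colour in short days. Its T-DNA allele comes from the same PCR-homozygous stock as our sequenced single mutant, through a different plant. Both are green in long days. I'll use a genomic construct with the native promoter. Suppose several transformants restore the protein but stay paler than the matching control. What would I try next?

I'd be tempted to swap promoters, but my knowledge of this line's locus is borrowed from a cousin. Two lineages can satisfy the same genotyping test while carrying different DNA just beyond its reach, and restoring one gene won't undo that difference.

If duplicated neighbours contribute to the paleness, I could spend months replacing a perfectly good construct.

Relatives can differ by a large rearrangement beside the same insertion, probably from an unevenly inherited mixture in the stock. Neither the bands nor green long-day leaves exclude it. So I'd get long reads from the double itself and its control, assemble each locus, and scan several hundred kilobases either side for depth at 1.5 or 2 times the genome median. Given a variant, I'd design a breakpoint PCR and see whether paleness cosegregates. Meanwhile I'd remake the double with an independent allele of the shared gene.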